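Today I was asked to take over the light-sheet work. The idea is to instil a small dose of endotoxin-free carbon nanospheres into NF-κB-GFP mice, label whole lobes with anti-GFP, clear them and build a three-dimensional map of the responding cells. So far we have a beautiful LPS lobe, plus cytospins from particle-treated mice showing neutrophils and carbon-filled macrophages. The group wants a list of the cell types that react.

Imaging a whole lobe still depends on there being enough GFP to label. With such a gentle stimulus, every cell type could look like vehicle although the lung is inflamed. The LPS lobe says nothing about weak activation. Evidence for this failure is limited and our optics might do better, so I will image in parallel, but qPCR of purified cells will decide the list.

First I need the timing, from whole-lung transcripts, lavage chemokines and neutrophil counts. I will start at 12 hours, since the signal may largely fade by 24, and collect macrophages at 3 and 6 hours too.

Each time point needs particles, vehicle and LPS, with four or more independent preparations apiece. Pooled lungs are one replicate. I can use wild-type animals.

I will lavage, perfuse, digest with dispase, split the cells by CD45 and deplete fibroblasts from the negative fraction. Pro-surfactant protein C staining will give me type II purity. Lavage macrophages need sorting or two hours of adherence, or neutrophil Tnf and Il1b could pass for macrophage activation.

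My panel is Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. ΔCt is the target Ct minus the mean Ct of Actb and Hprt. ΔΔCt is that value minus the vehicle ΔCt for the same population. I will tabulate both 2^(−ΔCt) for abundance and 2^(−ΔΔCt) for induction.

A cell type makes the list when several genes rise reproducibly, even if the map is dark. Being full of carbon or having high baseline expression does not qualify. If its genes stay flat at all times yet rise with LPS, I will write "no detectable response".

Finally, I will check the induced genes against lavage chemokines. An unexplained whole-lung signal would suggest cells lost in isolation, and type I cells will go untested anyway. Naming NF-κB as the pathway would take something like a DNA-binding assay, and naming the initiating cell would take depletion or a cell-specific knockout.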